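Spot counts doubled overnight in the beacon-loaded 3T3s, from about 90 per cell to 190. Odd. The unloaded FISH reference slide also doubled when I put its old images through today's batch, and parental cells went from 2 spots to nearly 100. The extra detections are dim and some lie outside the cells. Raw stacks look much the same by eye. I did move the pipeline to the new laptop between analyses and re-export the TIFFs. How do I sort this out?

This is almost certainly the analysis, because old images cannot gain spots. All three samples picked up roughly 100 or otherwise rose together, and dim detections outside cells mean the effective threshold has dropped into the noise.

The likeliest cause is the export rescaling intensities or changing bit depth. Next is lost pixel calibration, which changes the spot size the detector looks for, followed by a different software version or reset settings on the laptop.

Take one FISH reference stack and run both its original TIFF and its re-export on the new laptop. If only the re-export gives high counts, compare bit depth, minimum and maximum values, voxel size and channel order, then export again without scaling or read the raw files directly. Viewers adjust contrast automatically, so rescaled stacks can look identical. If both give high counts, compare threshold, spot radius, filtering and package versions with the old setup. Running both files on the old machine, if you still have it, will confirm this.

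Avoid just raising the threshold until you get 90 again. If you can't recover the old setup, recalibrate on the parental cells and FISH slide, then reanalyze everything together. Once parental cells are back near 2, save that configuration and keep the reference stack as a test for future changes.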